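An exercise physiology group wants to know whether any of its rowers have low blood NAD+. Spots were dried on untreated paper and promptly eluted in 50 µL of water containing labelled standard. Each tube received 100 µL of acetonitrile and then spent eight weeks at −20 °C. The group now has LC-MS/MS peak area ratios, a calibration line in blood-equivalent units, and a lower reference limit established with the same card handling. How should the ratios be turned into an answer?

A dried spot reading carries the product of every change between the finger and the instrument. Start with a blood concentration C. The card retains a fraction k, extraction recovers a fraction r after any internal standard correction, and extract storage multiplies what remains by F. The measurement is therefore

M ≈ C × k × r × F.

Both k and r ordinarily pull M down. When blood from untreated paper is stored in water alone, however, F can reach two or more even at −20 °C, probably through surviving enzymes. A low C can then yield a normal M.

Now evaluate F for the rowers. Their tubes contained 100/(50 + 100), or 67%, acetonitrile before they entered the freezer. That treatment prevents the rise, leaving F near one or somewhat below it. Hence M is not inflated by storage, and the reference limit already reflects the same k and r.

The ordinary calculation follows. Compute M = (area ratio − intercept)/slope, apply the routine quality checks and compare M with the limit. Rowers above it can be reported as not low, and any below it get the usual confirmation.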